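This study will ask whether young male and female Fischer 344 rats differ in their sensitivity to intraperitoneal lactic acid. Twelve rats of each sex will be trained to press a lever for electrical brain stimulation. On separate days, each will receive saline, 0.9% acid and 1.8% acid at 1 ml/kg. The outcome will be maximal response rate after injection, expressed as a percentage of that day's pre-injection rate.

These data arise because acid suppresses reward-driven pressing. In this strain, 1.8% lowers maximal rate in females but not males, which can leave an analgesic nothing to reverse in males. Drug testing therefore calls for choosing concentrations by their effect in each sex. Here, however, acid sensitivity is the question, and matching effects would erase the answer. Results differ between labs, so we will measure the difference in our own rats. We will give both sexes identical concentrations, confirm return to original baselines between injections, and test the sex-by-concentration interaction.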